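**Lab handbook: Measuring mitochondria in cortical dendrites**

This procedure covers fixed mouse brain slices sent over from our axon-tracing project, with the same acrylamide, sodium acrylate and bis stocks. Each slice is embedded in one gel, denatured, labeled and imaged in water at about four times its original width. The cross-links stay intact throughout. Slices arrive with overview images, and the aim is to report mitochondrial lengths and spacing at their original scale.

Protocols that polymerize a new gel inside an uncleaved bis gel have to consider leftover vinyl groups, which can fasten the two networks together. In that setting, a bath of ammonium persulfate and TEMED in monomer-free water is used to consume them between castings. This procedure involves only one gel, so those groups never meet a second polymerization. Use the standard workflow without that bath.

1. Locate several vessels or other landmarks in the overview images. You will need them to calibrate each slice individually.
2. Apply the usual anchoring reagent and rinse. Anchoring couples proteins to the gel so that they keep their relative positions as it grows.
3. Infiltrate the slice with gelling solution on ice. The cold delays setting until the monomer has reached the center.
4. Polymerize in a sealed, humid chamber at 37 °C. Oxygen inhibits the reaction, and evaporation changes the gel's composition.
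5. Trim the gel and heat it in denaturation buffer. This loosens protein contacts that would otherwise resist stretching and cause tears.
6. Wash thoroughly in buffer, stain for mitochondria and dendrites, and wash again. Residual detergent impairs antibody binding, while unbound antibody raises the background.
7. Exchange pure water until the width no longer changes. Remaining salt suppresses swelling, and a gel that is still growing will move during acquisition.
8. Image on a coated coverslip and keep the sample moist. The coating limits drift, and the moisture prevents shrinkage.
9. Align the result with the overview, and exclude torn or visibly warped regions. A single scale factor is valid only where enlargement is even.
10. Divide expanded landmark distances by their original values to obtain that factor, then divide mitochondrial lengths and gaps by it. Gels vary, so assuming exactly fourfold would bias the measurements.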